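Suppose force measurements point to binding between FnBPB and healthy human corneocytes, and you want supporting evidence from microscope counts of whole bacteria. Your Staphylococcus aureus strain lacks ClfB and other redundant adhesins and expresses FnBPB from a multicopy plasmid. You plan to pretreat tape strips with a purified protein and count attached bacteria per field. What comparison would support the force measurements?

Start with what is counted. Let U be the mean count on untreated cells and T the mean after pretreatment. Both include every bacterium that survives washing, however it is held. Thus 1 − T/U measures the net loss of bacteria, and reveals dependence on a ligand only if the pretreatment works as a blocker.

FnBPB's own N2N3 domain cannot be assumed to meet that condition. In one such strain, and possibly others, it leaves T indistinguishable from U although attachment is FnBPB-mediated, and clumps are said to appear. A value near zero therefore cannot contradict the force measurements.

Nothing requires the blocker to come from FnBPB, however. ClfB also binds loricrin, and its N2N3 does lower T, probably by occupying sites FnBPB needs. Because your strain has no ClfB, the loss cannot reflect blocking of bacterial ClfB.

Finally, added protein might lower counts nonspecifically, so you need a nonbinding control, ClfA N2N3.

The design follows. Divide each donor's strip, apply ClfB or ClfA N2N3 at 6 µM for 40 minutes at room temperature, and leave one piece untreated. Wash, add bacteria and count blind. Accept a reduction with ClfB, and none with ClfA, as support for the force measurements.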